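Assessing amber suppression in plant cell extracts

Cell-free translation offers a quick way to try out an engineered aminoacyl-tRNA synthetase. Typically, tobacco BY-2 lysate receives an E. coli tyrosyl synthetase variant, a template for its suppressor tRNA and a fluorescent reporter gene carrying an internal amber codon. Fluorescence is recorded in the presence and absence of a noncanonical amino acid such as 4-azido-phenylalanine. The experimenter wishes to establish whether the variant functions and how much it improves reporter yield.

The essential comparison is with a reaction from which the synthetase alone has been withheld. In BY-2 lysate, 4-azido-phenylalanine and the suppressor tRNA can produce substantial fluorescence by themselves, probably because plant synthetases load the analogue. Withholding the amino acid tests for readthrough with natural amino acids, but it shuts down both charging routes and so cannot distinguish them.

First, assemble five conditions in replicate: the full mixture, the mixture without synthetase, the mixture without analogue, a blank without template and a reference whose reporter has no amber codon. Suitable initial concentrations are 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM synthetase.

Second, add the variant as purified protein, which can support yields near the reference. Expect very little reporter if you transfer lysate that is still making the enzyme, probably because the two syntheses compete.

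Third, correct all readings for the blank. Call the full mixture C, the synthetase-free mixture H and the reference R. Overall suppression is C/R, suppression by the host alone is H/R, and the improvement due to the variant is (C − H)/R. This last quantity measures neither turnover nor the fraction of product charged by the variant, since both routes draw on the same tRNA and ribosomes.

Fourth, require C to exceed H reproducibly. Matching values or a flat titration may reflect an inactive variant or a masked one. When both values approach R, use less analogue or tRNA and titrate again from zero enzyme.

Fifth, repeat both omissions with another accepted substrate, such as O-propargyl-tyrosine.

Finally, examine the product by mass spectrometry or click labeling, which tests what was incorporated without identifying the charging enzyme.

Support for host charging is limited to fluorescence in one lysate system, and the enzyme remains unidentified. Measure H for every combination of lysate, tRNA and analogue. Where it is at background, the simple comparison suffices. For protein production alone, host charging may do no harm if incorporation is confined to the chosen site.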